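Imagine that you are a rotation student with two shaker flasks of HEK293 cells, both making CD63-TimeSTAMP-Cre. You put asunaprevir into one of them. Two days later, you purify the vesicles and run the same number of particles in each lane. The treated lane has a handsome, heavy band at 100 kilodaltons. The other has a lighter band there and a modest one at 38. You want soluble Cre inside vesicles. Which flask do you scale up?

Once these vesicles are isolated, the share of Cre that has been cut free essentially stops changing. So that handsome band will stay fusion, even if you wash it and warm it for days. Scale up the untreated flask! Its protease seems to work slowly enough for CD63 to bring Cre in anyway. Harvest around 48 hours, use or freeze the vesicles, and judge them by the 38 kilodalton signal per particle. Our evidence is narrow, so warm one aliquot for a day to check. And if you want more free Cre, try a DnaB mini-intein as your linker.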